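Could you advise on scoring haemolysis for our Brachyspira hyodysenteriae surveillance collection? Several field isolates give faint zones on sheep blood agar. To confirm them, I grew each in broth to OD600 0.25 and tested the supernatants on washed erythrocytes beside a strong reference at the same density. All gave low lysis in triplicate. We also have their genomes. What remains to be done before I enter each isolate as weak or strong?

Test denser cultures first. Some strains look weak on agar and at OD600 0.25, yet equal the strong reference at about 0.55. Replicating the early harvest cannot reveal this.

1. Harvest independent cultures of each candidate, the reference and a known weak control at both 0.25 and 0.55, within about 0.05.
2. Test the supernatants on washed sheep erythrocytes with sterile broth and detergent controls. From the absorbances, percentage lysis is 100 × (sample − broth)/(detergent − broth). Dilute if lysis saturates.
3. Compare candidates with the reference separately at each density, correcting for multiple comparisons and judging gaps against control variation.
4. Enter an isolate as weak only if it stays clearly lower at both. If it catches up, enter it as strong in capacity and density dependent. Until retested, it is unresolved.

Start with candidates outside the main weak lineage on a core-genome tree, alongside one member of that lineage, but let only the assay change labels. The value 0.55 is not a validated threshold, so sample later if activity is still rising.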